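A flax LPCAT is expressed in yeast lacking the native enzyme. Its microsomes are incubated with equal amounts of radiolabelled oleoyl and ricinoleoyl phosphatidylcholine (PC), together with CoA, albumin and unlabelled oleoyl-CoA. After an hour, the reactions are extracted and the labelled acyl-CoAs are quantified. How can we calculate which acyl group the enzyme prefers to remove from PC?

Let T be the amount transferred to CoA, and let h be the fraction subsequently hydrolysed by yeast thioesterases. Surviving acyl-CoA is A = T(1 − h), while the resulting free acid is F = Th.

Comparing A between substrates works only if they share the same h. They do not. Ricinoleoyl-CoA is hydrolysed roughly five times faster, and albumin effectively protects only oleoyl-CoA. For ricinoleate, h approaches one despite the unlabelled pool, so A nearly vanishes even when T is large. The preference can appear reversed.

Adding the equations eliminates h, giving T = A + F. Therefore, measure F by thin-layer chromatography of the chloroform phase. Measure A by washing the aqueous phase and precipitated albumin three times with chloroform, saponifying, acidifying, extracting and separating the acids. For each group:

T = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity.

This assumes that the free acid came through acyl-CoA. Test that by scavenging CoA with DTNB in excess over thiols. Both products should fall to traces, whereas phospholipase release would persist.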